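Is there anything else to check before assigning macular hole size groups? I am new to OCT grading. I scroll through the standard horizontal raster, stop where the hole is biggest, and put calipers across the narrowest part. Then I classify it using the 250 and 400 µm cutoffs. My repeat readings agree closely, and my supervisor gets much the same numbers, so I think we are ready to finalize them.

You agree because you share the same slices, and those slices usually miss the hole's long axis. Holes are often oval, with the widest direction tilted or vertical in roughly three quarters of cases. The measurement you want is the waist in that direction. Rereading cannot recover it, and tighter line spacing only helps you hit the center.

If you can, acquire about 24 radial sections centered manually on the hole, discarding decentered sets. Switch to 1:1 µm, find the section where the hole is widest, and measure its narrowest gap parallel to the pigment epithelium, clear of any operculum. That value needs no correction.

If rasters are all you have, regard each number as an approximate floor. Unless the hole is demonstrably round, add 45 to 50 µm as a rough guide, probably less for dense volumes. Anything within about 40 µm under a cutoff on a standard raster likely belongs above it. Report raw value, scan mode and probable group, keeping raw values wherever your protocol demands them. The allowance is not widely validated, so check it on eyes scanned both ways.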